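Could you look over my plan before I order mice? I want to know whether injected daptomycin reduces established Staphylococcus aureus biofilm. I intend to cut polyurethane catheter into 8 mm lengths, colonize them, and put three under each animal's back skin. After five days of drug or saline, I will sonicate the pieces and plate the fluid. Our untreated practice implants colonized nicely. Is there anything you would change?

Yes. Slice each length along its axis before adding bacteria, and implant it with the exposed lumen down on the underlying tissue. A buried tube has no circulation through it and becomes stoppered with tissue and immune cells. Daptomycin may scarcely reach the interior, but your sonicator will release the bacteria living there, so a useful drug could resemble saline.

Soak the opened pieces in serum overnight, inoculate with about 10⁶ cells/mL for 90 minutes at 37°C, and rinse. Plate spares to check adhesion. In both arms, make sure nothing has turned over or overlaps before you close.

Begin dosing once untreated counts level off, and harvest a baseline group then to tell killing from suppressed growth. Average log10 CFU within each mouse, then subtract the daptomycin group mean from the saline group mean.

How much opening helps is uncertain and may depend on the drug. Run a small pilot with vancomycin as a reference, ideally using both whole and opened tubing. Any success will apply to tissue-exposed biofilm and will not establish clearance of a closed catheter.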